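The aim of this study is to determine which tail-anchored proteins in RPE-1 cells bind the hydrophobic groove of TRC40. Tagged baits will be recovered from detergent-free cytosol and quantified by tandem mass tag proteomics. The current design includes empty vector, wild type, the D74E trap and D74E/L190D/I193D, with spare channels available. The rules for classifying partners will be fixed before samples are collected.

Most analysts would keep only proteins depleted by L190D/I193D. That misses potential clients, because this mutant sheds ordinary anchors, regardless of backup pathways, but retains or enriches golgins bearing a central transmembrane histidine. We will flag such histidines beforehand and assign spare channels to D74E/L190K/I193K. Bait-normalized signals will be tested against D74E in both directions and confirmed by blot. Aspartate-sensitive partners will count as ordinary groove binders, those sensitive only to lysines as probably charge-sensitive, and those resisting both as possibly binding otherwise. Because the histidine evidence is thin, we will mutate flagged residues.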